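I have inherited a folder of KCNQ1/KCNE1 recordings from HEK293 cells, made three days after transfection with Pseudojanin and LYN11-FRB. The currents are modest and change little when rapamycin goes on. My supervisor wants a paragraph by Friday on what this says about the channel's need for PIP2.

I can't call this insensitivity yet. Pseudojanin is active before recruitment, so most of the current could have vanished in the incubator. That doesn't happen in every lab, so I must check ours. I'll patch parallel active and phosphatase-dead transfections, both with anchor and without rapamycin, keeping fluorescent cells however small their currents. After dividing by capacitance, I'll calculate basal inhibition as 1 − (mean active density / mean dead density). If there is a deficit, my paragraph will lead with it, and the rapamycin ratios will describe only the remnant.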